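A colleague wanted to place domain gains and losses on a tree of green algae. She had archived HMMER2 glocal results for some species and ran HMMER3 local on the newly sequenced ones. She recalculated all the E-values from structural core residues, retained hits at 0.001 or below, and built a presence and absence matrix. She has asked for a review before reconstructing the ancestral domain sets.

The matrix needs rebuilding first. Core rescoring leaves HMMER3's reported false hits looking stronger than HMMER2's, so a common cutoff can create apparent gains and losses that merely follow the software.

She should put structurally classified proteins through both pipelines and collect the wrong-superfamily hits. For each program, she should find the E-value that admits the same fraction of these, say 1%, and refilter its species accordingly. HMMER3 will probably need a cutoff 100 to 1,000 times tighter. That estimate is tentative, so she should confirm her cutoffs on unused superfamilies before inferring ancestors.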